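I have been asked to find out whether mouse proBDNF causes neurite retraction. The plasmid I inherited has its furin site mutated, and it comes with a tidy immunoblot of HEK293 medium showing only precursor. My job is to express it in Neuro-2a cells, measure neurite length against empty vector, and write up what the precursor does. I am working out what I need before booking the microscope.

A quick result could credit proBDNF with effects of mature BDNF. Neuro-2a may have different proteases, and a mutant protected in one host can be cut in another, as GDF15 R193A is in Caco-2, possibly at a second motif. I will scan the entire precursor, mature domain included, for two arginines separated by two residues. Then I will blot conditioned medium from both lines carrying vector, wild type or mutant, comparing mature/(mature + precursor) within each line. Unless mature signal is negligible in Neuro-2a itself, I need another host or construct.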